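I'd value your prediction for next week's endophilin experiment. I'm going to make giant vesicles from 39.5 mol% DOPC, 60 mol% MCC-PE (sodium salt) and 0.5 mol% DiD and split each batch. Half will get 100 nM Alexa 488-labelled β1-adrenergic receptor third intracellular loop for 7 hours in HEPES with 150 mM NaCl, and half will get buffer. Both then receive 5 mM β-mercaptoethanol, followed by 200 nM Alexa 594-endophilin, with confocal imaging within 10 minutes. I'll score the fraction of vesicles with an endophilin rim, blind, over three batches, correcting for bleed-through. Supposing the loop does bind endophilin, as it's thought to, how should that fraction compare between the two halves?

An Alexa 594 rim reports endophilin at the membrane, whatever holds it there. The loop can recruit endophilin through its SH3 domain, but endophilin also has an N-BAR domain whose positively charged surface and amphipathic helices bind acidic bilayers directly. The comparison therefore depends on what the vesicles would do with no loop at all.

MCC-PE is not neutral like ordinary phosphatidylethanolamine. Its amine is acylated to carry the maleimide, leaving the phosphate's negative charge unbalanced, as the sodium salt indicates. These vesicles thus contain 60 mol% anionic lipid. Mercaptoethanol caps the maleimide without removing that charge, and any maleimide hydrolysis during the seven hours adds more.

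To spoil the comparison, direct binding only needs to produce a visible rim on most control vesicles. Salt at 150 mM weakens the attraction, and giant vesicles are flatter than endophilin prefers, but 60% is at or above the acidic lipid content commonly used to bind N-BAR proteins at physiological salt. With 200 nM endophilin, visible binding within ten minutes is likely. Blinding and bleed-through correction cannot help, because this is real bound protein. The loop might alter rim brightness, but a yes-or-no score has little room to rise once the controls are positive.

The likeliest result is that most vesicles in both halves will have endophilin rims, with little or no difference in the fraction, even though the loop does bind endophilin. That outcome would not count against the interaction. A better design would reduce MCC-PE to roughly 5 mol%, replacing the rest with DOPC, and confirm that quenched, loop-free vesicles stay dark at 200 nM endophilin. The Alexa 488 signal can verify coupling, and rim intensity should be measured alongside the positive fraction. Under those conditions, loop-dependent recruitment should become visible.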